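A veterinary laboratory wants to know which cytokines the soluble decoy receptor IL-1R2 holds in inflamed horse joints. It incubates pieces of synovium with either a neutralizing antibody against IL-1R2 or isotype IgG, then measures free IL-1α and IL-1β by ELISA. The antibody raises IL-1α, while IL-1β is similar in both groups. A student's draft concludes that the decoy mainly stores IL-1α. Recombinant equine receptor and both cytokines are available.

**Question 1. Does the student's conclusion follow?**

No. Ignoring turnover, a cytokine's rise is about its bound pool multiplied by the fraction displaced. The student has assumed that this fraction is equal for both. Yet an antibody may free one ligand and leave its neighbor attached, even when their sites overlap. A large IL-1β pool could therefore go unseen.

**Question 2. What should the laboratory do next?**

The decisive experiment challenges preformed complexes of each cytokine separately.

1. Coat a plate with equine IL-1R2 and block it.
2. Preload cytokine, starting at 2 ng/ml for two hours at room temperature. Adding antibody first would show only whether it prevents binding.
3. Incubate for about six hours with cytokine alone, cytokine plus isotype, or cytokine plus antibody. Keep cytokine constant and titrate antibody around the tissue exposure.
4. Wash, then detect with biotinylated anti-cytokine antibody and streptavidin-HRP. Confirm a clear, unsaturated binding signal.
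5. Subtract background and calculate fraction displaced = 1 − (antibody signal / isotype signal).

Then validate both ELISAs. Antibody spiked into the standards should leave the curves unchanged. Excess receptor should push the signal toward background, with an expected free fraction near Kd / (Kd + R), where Kd is the dissociation constant and R is the molar concentration of receptor sites. Neither check demonstrates release.

**Question 3. How should the possible outcomes be read?**

Displacement with a tissue rise supports sequestration, although it does not give the pool size. Displacement with a flat level suggests a small pool or fast clearance. Without displacement, flat IL-1β excludes neither storage nor a role in the joint. The laboratory would then need a proven displacer, direct measurement of complexes, or receptor depletion.

Evidence for selective release is narrow and comes from immobilized receptor. Its extent in tissue is unknown, so each combination needs its own test.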